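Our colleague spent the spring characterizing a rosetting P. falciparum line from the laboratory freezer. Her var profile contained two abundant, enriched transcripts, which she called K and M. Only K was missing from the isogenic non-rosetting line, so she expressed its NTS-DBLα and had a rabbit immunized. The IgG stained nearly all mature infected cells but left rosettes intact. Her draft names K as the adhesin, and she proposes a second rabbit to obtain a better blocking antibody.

The assignment is premature, and M needs testing before another rabbit is spent on K alone. Staining shows that K is probably on the surface. If K and M occupy the same cells, selection for rosettes enriches both, whichever does the binding. K could therefore be exclusive, nearly universal and irrelevant to rosetting. Weak transcription of M in the control was no reason to discard it.

The revised work should proceed as follows.

1. Restore M to the candidate list and annotate both head structures. DBLα1.5, 1.6 or 1.8 followed by CIDRβ, γ or δ favors rosetting. Use this only for ranking, since other types can also form rosettes.

2. Prepare both NTS-DBLα proteins and, separately, both adjacent CIDRs as comparators and second immunogens. Leave downstream domains for later.

3. Incubate each with uninfected erythrocytes, starting at 100 µg/ml for an hour on ice. Measure binding by flow cytometry with known rosetting and non-rosetting NTS-DBLα controls.

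4. Raise the missing antibodies. Compare anti-K, anti-M and irrelevant-variant IgG for disruption at 0.1–100 µg/ml for an hour at 37°C.

5. Stain both lines with every antibody. For positive fractions p and q, at least p + q − 1 of cells react with both. Separate co-display from cross-reactivity using the CIDR antibodies, cross-adsorption and two-color staining.

6. Credit the variant for which staining, binding and disruption coincide. Her negative disruption result does not rule out K, because antibodies to genuine binding domains sometimes fail to block. If K also fails to bind, it is probably a passenger.

7. If neither protein binds, check folding and extend to other domains. Rosettes that survive 5 µg/ml trypsin for five minutes suggest another adhesin family.

The draft should treat co-display as a possibility until step 5 supports it. Most parasites express one variant, and the exceptions rest on very few cultured lines.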